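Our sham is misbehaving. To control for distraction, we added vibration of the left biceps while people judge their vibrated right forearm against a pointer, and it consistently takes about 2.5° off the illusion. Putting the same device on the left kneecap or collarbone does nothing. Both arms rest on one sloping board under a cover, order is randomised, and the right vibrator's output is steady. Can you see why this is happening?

Your sham is probably an active stimulus. Left biceps vibration signals that the left elbow is extending, and with the forearms parallel, the brain seems to judge each partly against the other, even with a pointer. Vibrating both shrinks the difference between their signals, weakening the illusion. The kneecap and collarbone results argue against distraction, but neither site rests on the board, so transmitted vibration remains possible.

- Put the arms on separate padded supports, still parallel. If the reduction disappears, the board was responsible, and you can keep them separate.
- If it persists, rotate the left forearm outward about 90° at the same elevation, and compare left vibration on and off. An interaction between the arms should largely disappear. Check that the left arm's own illusion stays as strong.
- Alternatively, keep them parallel and vibrate the left triceps. A larger right illusion would also point to an interaction, since the left signal is now reversed.

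For the study, use the collarbone or kneecap as your sham, or the left ulnar styloid if it produces no felt movement. Keep the left arm's position fixed throughout, rotated outward if you retain the biceps sham.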